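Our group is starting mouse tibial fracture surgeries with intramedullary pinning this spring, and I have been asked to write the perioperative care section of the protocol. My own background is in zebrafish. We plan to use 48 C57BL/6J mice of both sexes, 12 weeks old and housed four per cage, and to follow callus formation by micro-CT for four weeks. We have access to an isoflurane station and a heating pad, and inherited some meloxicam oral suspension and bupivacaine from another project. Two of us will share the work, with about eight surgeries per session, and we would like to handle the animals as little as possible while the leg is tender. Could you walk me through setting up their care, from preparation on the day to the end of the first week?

I would build care around buprenorphine, since meloxicam and bupivacaine alone are unlikely to cover fracture pain. Extended-release buprenorphine (Ethiqa XR, 3.25 mg/kg subcutaneously before surgery) lasts up to 72 hours with minimal handling. The fallback is standard buprenorphine, 0.1 mg/kg every 4 to 8 hours. Agree doses with your vet and check the inherited drugs' expiry dates.

Weigh, then give meloxicam once (5 mg/kg orally). Induce with 3 to 4% isoflurane and maintain at 1.5 to 2%, with heat, eye lubricant and 0.5 mL warm subcutaneous saline. Prepare aseptically and infiltrate diluted bupivacaine (2 mg/kg).

Recover mice warm, then return them to cagemates with floor mash. For three days of anti-inflammatory cover, replace meloxicam entirely with carprofen, injected at surgery and then in the water. Mice clear meloxicam within hours and drink mainly at night, so giving it daily or in water leaves gaps, and prolonged high doses can injure the gut.

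Score grimace and limb use twice daily through day three, then daily, and weigh daily in a tunnel. Call the vet for persistent pain, non-weight-bearing, pin migration, open wounds or 15% weight loss.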